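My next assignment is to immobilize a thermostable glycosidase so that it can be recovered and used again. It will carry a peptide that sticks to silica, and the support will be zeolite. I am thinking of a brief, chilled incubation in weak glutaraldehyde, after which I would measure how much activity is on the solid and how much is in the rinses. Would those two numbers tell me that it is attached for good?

Activity ends up on rinsed particles for two reasons: the peptide grips the zeolite, and crosslinks hold the protein in place. The peptide is enough in pH 6 phosphate, so I would get reassuring numbers even if I forgot the glutaraldehyde.

To see the crosslinks' contribution, I have to release the peptide with betaine. For a tagged thermostable β-glucosidase, that removes about half the enzyme after a brief, cold 0.5% treatment and nothing detectable after 10%. So I'm dropping the weak dose.

Per 5 mg of zeolite, I'll load about 20 µg of protein and rinse in 50 mM phosphate, pH 6. Next come 1.5 hours of rotation at 4 °C in 100 µL of 10% glutaraldehyde, and three 500 µL rinses.

I'll then extract a sample three times, for five minutes each at room temperature, with 100 µL of 1 M betaine at pH 6. Uncrosslinked particles go alongside and should shed their enzyme. After assaying solids and extracts, I'll call the batch fixed if only that control lets go.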